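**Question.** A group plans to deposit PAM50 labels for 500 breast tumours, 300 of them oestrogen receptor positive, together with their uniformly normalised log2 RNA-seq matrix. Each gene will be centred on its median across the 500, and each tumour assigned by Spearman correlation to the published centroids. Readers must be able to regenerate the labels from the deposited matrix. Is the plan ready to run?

**Model answer.** Most reviewers would ask about receptor balance, but 300 of 500 is the conventional 60%.

A subtler issue is that every label depends on a shared baseline. If building it involves a chance selection, one analysis conceals variation that a second will reveal. In PAM50, the baseline usually comes from a random subset, and because many tumours lie almost equally close to two centroids, redrawing changes about 5% of calls.

That requires a draw, however, and this plan has none. Every tumour contributes to the medians. Any reader starting from the deposited matrix will therefore obtain the same reference, the same correlations and the same winning centroid, however narrow its lead. A different cohort might supply different medians, but the stated aim is to regenerate labels from this one.

The plan is ready. Centre on the cohort medians, classify and deposit.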